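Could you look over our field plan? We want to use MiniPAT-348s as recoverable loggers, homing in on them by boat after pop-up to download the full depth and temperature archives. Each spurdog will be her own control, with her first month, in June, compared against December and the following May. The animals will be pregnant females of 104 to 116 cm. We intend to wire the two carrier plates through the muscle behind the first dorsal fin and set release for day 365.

The main change is to move the plates forward. Wires at your intended site can work out through the tissue, and you should expect most tags to come away at about six to seven months, although that figure comes from just one season. You would have June, an uncertain December and little from May, which would undo your within-animal comparison. The forward position can hold for the year with your tags and size of female.

1. Use a carcass of similar length to locate the vertebral column and the cartilage where the first dorsal spine begins.
2. For each shark, prepare two 45 × 10 × 2 mm plastic plates, 3 mm silicone pads and 0.8 mm stainless steel wire.
3. Position the plates on either side below the fin. Pass the front needle across through that cartilage, clear of the vertebral column.
4. Pass the second needle through the muscle behind, matching the plate holes, then pull the wire through and fasten the plates.
5. Attach the tag with 1 mm braided nylon, just long enough to trail clear of the fin, and keep your day-365 release.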